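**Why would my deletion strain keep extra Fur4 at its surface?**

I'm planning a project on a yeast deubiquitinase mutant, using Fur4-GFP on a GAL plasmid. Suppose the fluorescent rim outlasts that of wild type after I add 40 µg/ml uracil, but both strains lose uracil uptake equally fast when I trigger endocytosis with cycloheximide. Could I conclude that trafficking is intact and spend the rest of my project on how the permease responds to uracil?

Your strains would agree only when cycloheximide is present. That drug prevents detectable Fur4-GFP recycling in starved and refed *vps37Δ* cells, so it might also erase a difference caused by extra recycling in yours. Equal clearance in it doesn't establish intact trafficking.

Repress the promoter with glucose, add 0.1 mg/ml cycloheximide, and compare clearance with wild type. Include a known internalization mutant, which should still clear slowly. If your mutant's delay survives, suspect slow internalization. If it vanishes, recycling is favored, though only tentatively: the drug may not block recycling in your unstarved strain, and a uracil-specific internalization defect would vanish too. Therefore also compare both strains in uracil plus cycloheximide, where a lag points to slow internalization.

Then look for return without the drug. Give 90 minutes of galactose, 20 of glucose and 60 without carbon, restore glucose, and follow rim fluorescence and uptake for an hour. Return supports recycling. Its absence settles nothing, since Fur4 may reach the vacuole during starvation.

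Run these comparisons before committing your project to the uracil response.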